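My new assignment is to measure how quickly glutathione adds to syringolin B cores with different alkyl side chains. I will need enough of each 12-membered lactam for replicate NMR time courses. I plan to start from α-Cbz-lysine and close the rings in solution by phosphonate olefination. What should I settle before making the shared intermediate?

Closure could starve my kinetics of material, because plain precursors give only about 20–60%. With 2,4-dimethoxybenzyl on the lysine ε-nitrogen, I can expect around 80–90%. I cannot just use the amide next to the aldehyde instead, as that placement blocks cyclization of a phenylalaninol-derived precursor and might block mine. The group must also come off before I measure rates, and warm TFA/thioanisole removes it along with Cbz. I will therefore reductively aminate the ε-amine with 2,4-dimethoxybenzaldehyde and NaBH₃CN first, then attach the phosphonoacetyl group.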